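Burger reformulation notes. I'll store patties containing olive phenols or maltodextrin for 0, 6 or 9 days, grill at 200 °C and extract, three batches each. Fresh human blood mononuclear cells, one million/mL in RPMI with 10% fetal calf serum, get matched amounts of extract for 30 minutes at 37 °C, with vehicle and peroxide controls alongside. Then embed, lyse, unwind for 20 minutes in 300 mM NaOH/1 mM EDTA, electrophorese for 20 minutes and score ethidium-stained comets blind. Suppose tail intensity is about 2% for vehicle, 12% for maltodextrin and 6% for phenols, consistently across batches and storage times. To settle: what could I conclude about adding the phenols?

I'll start by subtracting the vehicle background. The maltodextrin extract adds about 10 percentage points of tail intensity and the phenol extract adds about 4, so the extract-induced damage is about 60% lower with phenols.

Could those tails come from dying cells? If one extract killed roughly a tenth of the cells and their DNA fragmented heavily, that could produce a mean near 12%. But these are fresh cells, cushioned by 10% serum and exposed for only 30 minutes before embedding and lysis. Apoptotic fragmentation generally takes hours, so I would need an extract harsh enough to rupture cells and get their DNA degraded almost immediately. That would tend to show as a separate population of nearly headless comets among normal ones. Nothing here points that way, and the 2% vehicle value suggests healthy starting cells. A viability count at the end of exposure would document this, but I think cell death is an unlikely explanation.

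I also wonder where the phenols act. They could limit the formation of reactive products during storage and grilling, or some could survive into the extract and protect the cells during exposure. I can't apportion those from this design, although spiking the maltodextrin extract with the measured residual phenols would help. Either route is still a consequence of adding phenols, so this limits my claim about mechanism without undoing the comparison.

I would conclude that adding olive phenols reduces the DNA-damaging activity of grilled patty extracts in these cells, by about 60% above background relative to maltodextrin, with some activity remaining. The damage measured comprises strand breaks and alkali-labile sites. The benefit is already present at day 0 and persists through nine days, with no sign that storage enlarges it. That supports the reformulation in vitro, though it doesn't establish a lower cancer risk from eating the burgers.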